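Picture a row of bacterial cultures, each with twice as much kaempferol as the last. At middling doses of this plant compound, the broth stays clear overnight. Further along, where there is more of it, the bacteria grow again, possibly because the compound clumps or precipitates. What travels beyond microbiology is the shape of that response: activity can occupy a window, and you can miss it by being generous.

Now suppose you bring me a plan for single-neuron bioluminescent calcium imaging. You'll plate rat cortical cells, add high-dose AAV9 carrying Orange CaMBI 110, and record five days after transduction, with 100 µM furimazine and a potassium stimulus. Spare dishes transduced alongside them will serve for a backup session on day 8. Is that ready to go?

Notice that both your chances come after a long buildup, and your fallback has more still. If a substance clusters as it concentrates, moving further in that direction only deepens the loss. Your days are the cultures in that row, and your sensor is the compound. You could fail twice and decide that it is too dim for single cells, having never sampled the period when it works.

Overexpressed Orange CaMBI 110 does cluster, possibly by cross-linking. You see fluorescent puncta, in cells that give little bioluminescence and won't respond. Kaempferol can't tell us when that happens, but the little we know of this sensor says it is widespread by day 5. So book day 4, and give the backup its own, later transduction. Look at the cells under high magnification every day from day 3, and let the puncta counts settle the date. If a dim dish is already speckled, start a fresh culture and image it sooner.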